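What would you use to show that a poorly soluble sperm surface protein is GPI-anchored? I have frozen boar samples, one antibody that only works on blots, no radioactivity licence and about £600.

I'd use bacterial PI-PLC followed by Triton X-114 partitioning and a blot, which should fit your budget.

Wash the sperm free of extender and seminal plasma, then extract about 100 million in 60 mM octyl glucoside with protease inhibitors. Check that your protein survives a clearing spin. Dilute tenfold in Tris-saline and incubate halves with or without 1 U/ml PI-PLC for two hours at 37°C. Add Triton X-114 to 2%, chill, separate at 37°C, and blot both phases and any pellet. An enzyme-dependent move into the aqueous phase is good evidence.

If it's aqueous even without enzyme, aggregation may be hiding the anchor. Try denaturing in 3 M guanidine, diluting sixfold and partitioning first, then dilute the detergent phase twelvefold before digesting, since guanidine can block PI-PLC.

If it won't dissolve, digest washed membranes and look for release into a 100,000 g supernatant. Include a known GPI-anchored control. A negative result isn't conclusive, because inositol-acylated anchors resist PI-PLC, so try GPI-PLD next.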